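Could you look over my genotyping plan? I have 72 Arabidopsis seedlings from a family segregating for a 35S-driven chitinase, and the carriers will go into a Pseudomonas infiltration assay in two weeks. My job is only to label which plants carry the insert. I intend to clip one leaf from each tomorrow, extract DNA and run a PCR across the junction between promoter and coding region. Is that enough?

Yes. More would be needed to claim overexpression during infection, because 35S output can drop, persist or climb within about a day of Pseudomonas infiltration, and labs disagree on the direction. For that claim, you would compare your infected line with infected wild type, early on and at scoring.

You are asking only whether the DNA is present, which no change in expression can alter. Include a known carrier, wild-type DNA and a water blank, and amplify a native gene to show that each extract works. Clip tomorrow and label the carriers.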